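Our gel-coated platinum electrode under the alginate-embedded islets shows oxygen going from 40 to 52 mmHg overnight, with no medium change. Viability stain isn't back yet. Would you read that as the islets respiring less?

Not yet. Lower respiration is plausible, but I'd exclude electrode drift first. In a standard incubator the medium surface sits near 140 mmHg, so your oxygen drop has gone from about 100 to 88 mmHg. If real, that means only about 12% less consumption.

Drift can come from gel swelling or the platinum conditioning overnight. If your coating is thick pHEMA and you pulse every few minutes, the pulsing itself may also raise the current. Check a cell-free channel if you have one, then finish the run by reading the electrode without islets in incubator-equilibrated medium at 37 °C, followed by a nitrogen zero. A sensitivity about 30% higher would explain the whole rise. For swelling or conditioning, presoak and polarise until stable before recalibrating. To test for pulsing drift, compare your usual interval with hourly readings overnight in protein-free buffer, since fouling can mask the gain. If hourly is steadier, pulse less often.

If the calibration holds, consider oxygen supply. Evaporation makes the medium shallower, and alginate that has shifted or lifted lets oxygen reach the electrode more easily. Check the volume and position, and humidify or anchor as needed. Look at the incubator log too, because cooling slows respiration. A sudden step in the trace suggests movement, whereas a smooth rise could be drift, evaporation or biology.

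If those checks pass, I'd believe the islets are respiring less. A normal stain wouldn't contradict that, since living islets can slow down as they settle after handling. Before dismantling, or next run, try stepping glucose from about 3 to 17 mM at constant volume. Responsive islets should pull the oxygen down.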